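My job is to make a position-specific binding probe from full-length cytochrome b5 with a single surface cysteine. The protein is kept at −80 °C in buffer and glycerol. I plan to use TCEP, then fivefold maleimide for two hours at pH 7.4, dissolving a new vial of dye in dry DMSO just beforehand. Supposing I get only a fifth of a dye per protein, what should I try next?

Hydrolyzed dye is the usual suspect, but a new vial freshly dissolved in dry solvent makes that unlikely.

The temptation would be more dye for longer, which means driving a reaction harder while judging it by a number that any attachment will raise. Forcing conditions open up additional chemistry, and the resulting species get counted as real. Mass spectrometrists see one-sugar surfactants apparently gain a second sugar, probably picked up inside the ion source, and can end up listing products that the bacteria never supplied.

My spurious products would be lysine adducts. Tenfold dye overnight would improve the ratio while leaving a blocked cysteine just as blocked. The protein might even give a binding signal that unlabeled b5 reverses, and I would believe that I had repaired a probe which had actually lost its specificity.

So I should ask whether the thiol was ever free. Stored without reductant, some b5 variants become disulfide dimers, and TCEP doesn't necessarily reduce them. I couldn't have deduced that, and its cause isn't known. I'll run untreated, TCEP-treated and DTT-treated aliquots on a nonreducing gel, using 10 mM DTT for 30 minutes at room temperature. Once I have essentially all monomer, I'll reduce the batch that way, desalt carefully, and immediately repeat the same two-hour labeling. I'll accept the probe when peptide mapping places the dye solely on cysteine.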